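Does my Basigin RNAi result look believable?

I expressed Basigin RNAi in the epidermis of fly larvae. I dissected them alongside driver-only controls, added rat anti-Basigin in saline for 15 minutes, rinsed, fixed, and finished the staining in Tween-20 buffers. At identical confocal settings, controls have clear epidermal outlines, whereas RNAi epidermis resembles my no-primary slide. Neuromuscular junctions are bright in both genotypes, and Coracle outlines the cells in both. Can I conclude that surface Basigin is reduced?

The usual approach is to read lost staining as lost protein, and its flaw is that preparation can also erase a signal. With this antibody, that happens when fillets are fixed before the primary goes on. The epidermis can then be blank regardless of genotype, while bright neuromuscular junctions suggest that everything worked.

You added the primary before fixing, so that cause is absent. You also used Tween-20, which the rat antibody reportedly requires. Most usefully, your control epidermis stains, giving you a positive control in the very tissue you are judging.

Go ahead with the ordinary interpretation: the RNAi reduced surface Basigin in the epidermis. To quantify it, trace cell borders in the Coracle channel, measure Basigin along them and subtract the no-primary background. Average within each larva, then compare genotypes with larvae as your replicates. The loss also supports the specificity of the epidermal labeling. Keep the word "surface" in your conclusion, because antibody applied to intact cells does not report their intracellular pools.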